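Can a good sample fail a good test? DNA is routinely judged by its ultraviolet absorbance ratios. Yet soil-kit extracts of phenolic-rich roots can have dreadful ratios and still amplify fungal targets, because what absorbs light need not inhibit polymerase. A trial PCR reveals their worth. Any standard drawn from ordinary successes may demand something that unusual successes lack.

**Exercise.**

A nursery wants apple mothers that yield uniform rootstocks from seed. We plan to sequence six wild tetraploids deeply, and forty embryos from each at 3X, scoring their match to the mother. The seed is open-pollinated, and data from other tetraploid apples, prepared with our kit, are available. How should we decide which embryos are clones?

**Solution.** We need a pass mark, and the handiest source is a population other than the one being judged. Such marks exclude true cases that naturally score low. Here clones correspond to the usable extracts, and percentage match to the purity ratio. A low-scoring mother's clones would seem to carry paternal alleles, and the nursery would discard a tree it wanted.

Some apple genotypes do mismatch their own DNA this badly at low coverage, even when ploidy, depth and kit match those of well-behaved relatives. Unlike the poor ratios, this is unexplained. Process one to three replicates of each mother's DNA at 3X beside her embryos, with known clones and sexual controls. Score maternal homozygous and heterozygous sites separately, and plot the replicates by mother. Set fifth-percentile cutoffs from the replicates and known clones, pooling mothers that agree and modelling any low group separately.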